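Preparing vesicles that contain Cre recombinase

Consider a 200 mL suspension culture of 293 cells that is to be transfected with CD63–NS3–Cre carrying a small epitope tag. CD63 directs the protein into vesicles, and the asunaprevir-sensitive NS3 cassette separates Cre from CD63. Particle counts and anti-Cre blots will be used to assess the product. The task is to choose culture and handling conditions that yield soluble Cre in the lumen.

Asunaprevir should be omitted from production. Although blocking NS3 until purification seems logical, the resulting Cre remains almost wholly tethered, and incubation at 22 or 37°C for up to 72 hours fails to liberate it. Unblocked cleavage is apparently gradual enough to accommodate both sorting and release.

Maintain the culture for 48 hours at 37°C in serum-free medium. Prepare two minor cultures, one receiving 3 µM inhibitor and one expressing Cre without an anchor. These identify the fusion and passive loading, respectively. Recover vesicles at 4°C through differential centrifugation, iodixanol flotation and washing in PBS, then analyze immediately or keep at −80°C.

On blots of cells and vesicles, released Cre lies near 40 kDa and the fusion near 100 kDa. If their signals are F and U, the cleaved fraction is F/(F + U). Report F per particle too, because a well-cleaved preparation may contain little cargo. Protection from proteinase K, lost in detergent, demonstrates enclosure.

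The supporting evidence is qualitative. Any alternative schedule should be checked against drug-free production and with a cleavage time course.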